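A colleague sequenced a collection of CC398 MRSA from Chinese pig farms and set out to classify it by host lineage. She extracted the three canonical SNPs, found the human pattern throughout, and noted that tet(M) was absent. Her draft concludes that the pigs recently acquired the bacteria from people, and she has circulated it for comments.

Both observations also fit China's own animal-adapted CC398 lineage, which lies outside the classic livestock clade that these markers detect. She should build a recombination-masked core-genome tree with international references, local human isolates and, above all, Chinese animal genomes, including methicillin-susceptible ones. If her isolates cluster firmly with those animals and lack a complete set of immune evasion genes (scn, chp, sak), they are regional livestock isolates, with tet(L) providing further support. Recent acquisition from people becomes a reasonable reading only if they nest within a human clade.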